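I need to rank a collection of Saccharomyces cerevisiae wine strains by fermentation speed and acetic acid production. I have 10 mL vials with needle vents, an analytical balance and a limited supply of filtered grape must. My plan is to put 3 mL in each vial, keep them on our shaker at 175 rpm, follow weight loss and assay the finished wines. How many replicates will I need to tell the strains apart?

Change the setup before adding replicates: use 5 mL and leave the vials still. Shaking makes replicates agree less well at this scale, probably through oxygen uptake. With 5 mL it usually lowers acetic acid, but with your 3 mL it pushes acetic acid and acetaldehyde far beyond wine levels. Mean CO2 curves will give no warning, since they can still match larger shaken vessels.

Inoculate at 2 × 10⁶ viable cells/mL, cap tightly, vent with a 26G needle and hold at 24 °C. Weigh two or three times daily, and compare end products only once sugar is below 1.5 g/L.

This advice has a narrow basis and labs report mixed results, so check it first. Run about four strains with six replicates in each candidate setup. For every trait, calculate the coefficient of variation (100 × standard deviation / mean) within strains and average across them. Sum those averages separately for kinetics and metabolites, and take the setup with the lowest totals. Look for roughly 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid, too.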